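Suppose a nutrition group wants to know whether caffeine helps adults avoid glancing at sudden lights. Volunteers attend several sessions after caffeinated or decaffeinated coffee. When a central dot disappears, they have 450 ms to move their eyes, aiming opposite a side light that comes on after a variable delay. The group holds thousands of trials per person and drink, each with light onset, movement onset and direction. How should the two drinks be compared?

The chance of a correct saccade depends on how long the light was available before the eyes moved. Call this interval t, equal to movement onset minus light onset, and call the accuracy A(t).

With almost no viewing time, people guess, so A is 0.5. Around 100 ms, the light attracts gaze before the instruction can act, so A falls. The instruction then takes over, and A approaches 1 − L, where L is the lapse rate.

If p(t) is the fraction of trials in each time bin, then:

Overall accuracy = Σ p(t) × A(t).

Caffeine could change this sum just by shifting p(t), leaving resistance untouched. We must therefore estimate A(t) itself.

Keep even the earliest responses, and compute correct / (correct + errors) in sliding 40 ms bins per person and drink. Fit a shape that permits the fall. Compare primarily the rising 75% crossing, then the dip, and take L only from each drink's plateau.

This shape may not hold in every laboratory, so inspect your own curves and bootstrap the differences.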